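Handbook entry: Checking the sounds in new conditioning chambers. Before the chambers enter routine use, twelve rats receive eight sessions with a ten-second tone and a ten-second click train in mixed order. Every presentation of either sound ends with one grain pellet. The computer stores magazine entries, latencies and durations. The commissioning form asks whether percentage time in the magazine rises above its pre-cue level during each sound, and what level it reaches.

1. Confirm the reward schedule. When one cue is rewarded and another is not, rats can express the discrimination through different measures, which justifies reporting entries, time and latency with a principal component score fitted to each rat. Here both sounds earn the same pellet, so there is no such discrimination to recover. Use the ordinary time analysis.
2. Calculate 100 × seconds in the magazine ÷ 10 for each sound and for the ten seconds before it. End the cue window before pellet delivery, so that eating is not counted as anticipation.
3. Average by rat, sound, period and session, because trials from one animal are not independent subjects.
4. Run a repeated-measures ANOVA with period, sound and session as factors. The period effect tests the rise above baseline, and its interaction with session shows whether that rise changes with training.
5. Record each sound's final percentage and its rise over baseline, with confidence intervals. Keep the original units, since the form asks for response levels. Similar responding to both sounds is expected under this schedule.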